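A physiologist would naturally assume that gentle stimulation is the cleanest way to find the neurons that a pathway drives directly. Yet in auditory brain slices, a current low enough to avoid network bursts often leaves most direct targets silent. A few excitable cells probably start the bursts, and so end up dictating the setting.

Developmental biologists can be misled too. A striped coating of guidance protein that repels one class of embryonic neuron seems to mean nothing to another, until a fivefold dose makes that class collect on the stripes. Each test, fitted to the readiest cells, overlooks capable ones.

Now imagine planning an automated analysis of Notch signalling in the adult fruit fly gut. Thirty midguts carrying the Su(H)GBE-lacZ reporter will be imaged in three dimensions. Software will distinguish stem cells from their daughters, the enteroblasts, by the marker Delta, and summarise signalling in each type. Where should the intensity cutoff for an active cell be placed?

One standard is again being applied to unequal responders, and whatever falls short will be recorded as nothing. Enteroblasts stand where the excitable and easily repelled neurons stood, and stem cells are the ones overlooked. The software would announce an on-off switch where there is really a difference of degree. Unlike current or coating, though, natural signalling can't be turned up without spoiling the question.

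No cutoff will rescue this reporter, which leaves the stem cells' low Notch activity at background. Another, E(spl)mβ-lacZ, detects it, together with a much stronger enteroblast signal. Use those flies, subtract the median intensity of matching reporter-free cells, and plot continuous values, since a cutoff fitted to enteroblasts would discard the stem cells again. Finally, deplete Notch by RNA interference in adults for up to a week, and confirm that the weak signal sinks to background.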